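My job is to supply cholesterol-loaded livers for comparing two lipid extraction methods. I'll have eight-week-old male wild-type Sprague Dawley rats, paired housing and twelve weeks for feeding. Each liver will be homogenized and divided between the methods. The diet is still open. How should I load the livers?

Variation between rats won't confound the comparison, because both methods get the same homogenate. The natural choice is a Paigen diet, which means imposing a heavy load for months. That can turn dangerous when an animal lacks the means to clear what it absorbs.

ApoE knockout rats are the case in point: the rich formula can suddenly kill them all within two weeks, apparently through lung edema and probably from lipid overload. Labs differ on this, so with knockouts I'd use chow or check survival on a milder diet first.

But these rats are wild-type, with working lipoprotein clearance. Males of this stock and age tolerate the diet for four months, which covers my twelve weeks. I have no reason to weaken it or add a survival pilot. I'll order 21% fat, 1.25% cholesterol and 0.5% cholic acid, give routine care, and collect the livers at week twelve.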